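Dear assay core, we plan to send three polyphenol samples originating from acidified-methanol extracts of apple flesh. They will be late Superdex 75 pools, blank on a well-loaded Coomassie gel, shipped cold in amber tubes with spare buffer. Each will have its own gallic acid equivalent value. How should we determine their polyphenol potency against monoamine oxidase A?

Dear colleagues, expressing all inhibition per unit of phenolics overcredits them if another inhibitor comes along. It is like recording the volume of a detergent extract with a layer of salt water still underneath. In merely clarified apple extracts, the stowaway is thaumatin-like protein, whose isolated fraction inhibits this enzyme.

That protein elutes early from Superdex 75, however, and stains clearly near 33 kDa. Late pools with empty gel lanes are just the material for which the standard calculation is appropriate. We will run routine dilution series, use your buffer for the blanks, and report each IC50 in gallic acid equivalents. Please send them as planned.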